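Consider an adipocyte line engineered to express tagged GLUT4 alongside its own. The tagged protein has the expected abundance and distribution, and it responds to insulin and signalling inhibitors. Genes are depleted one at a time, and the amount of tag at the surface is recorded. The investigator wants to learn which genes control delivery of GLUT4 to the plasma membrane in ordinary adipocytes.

Define each response as the knockdown signal divided by the non-targeting signal at the same insulin dose. Let P be the response of endogenous GLUT4 in parental cells, and R that of the tag. If the reporter registers a fraction b of the native change, then R − 1 = b(P − 1) + error, or R = (1 − b) + bP + error.

Reading R as P assumes b = 1. Yet expression, localisation and inhibitor checks involve no knockdown, so they leave b unknown. When b is small, R stays near one even for important genes. Dividing by b merely magnifies the error.

Estimating b requires a spread of P values. Deplete about ten regulators comparably in both lines and regress R on P. Accept a slope near one with scatter explained by replicate noise.

Unequal transfection or noisy measurements also flatten slopes, so repeat the fit for endogenous surface transferrin receptor. Agreement there, with a flat GLUT4 fit, points to the reporter.

Such blunting is established for only one construct. Measure your own slope, and confirm consequential negatives in parental cells.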